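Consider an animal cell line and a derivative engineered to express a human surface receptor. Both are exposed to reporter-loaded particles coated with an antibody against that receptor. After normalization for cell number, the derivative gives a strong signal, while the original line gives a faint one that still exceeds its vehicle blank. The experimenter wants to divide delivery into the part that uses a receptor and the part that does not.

After vehicle subtraction, each unblocked signal U is approximately a sum of entry routes. Let H be delivery through the human receptor, O delivery through the host's ortholog, and N nonspecific uptake:

U(engineered) = H + O + N

U(parental) = O + N

Even if O and N match between lines, subtraction yields only H and counts O as background. We cannot assume O is zero. Cetuximab, for example, misses mouse EGFR yet probably recognizes hamster EGFR.

Separating O from N requires another measurement. Add excess free antibody against the same epitope to both lines an hour before the particles, keep it present, and titrate until inhibition plateaus. This removes H and O, leaving the blank-corrected blocked signal B = N.

Within each line, receptor-dependent delivery is therefore U − B, and its fraction is (U − B)/U. Parental U − B estimates O, which can be trivial beside H while far exceeding N.

To check B = N, verify that an isotype antibody does not inhibit and that B approaches the signal from irrelevant-antibody particles. Parental staining supports attributing O to the ortholog, but confirmation requires knockdown or knockout.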